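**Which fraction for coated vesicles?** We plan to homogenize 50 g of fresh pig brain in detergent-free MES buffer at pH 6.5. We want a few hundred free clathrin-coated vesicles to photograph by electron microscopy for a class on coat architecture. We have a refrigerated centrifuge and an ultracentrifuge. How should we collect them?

**Best answer:** Successive spins involve throwing material away, which misleads when some of the target leaves with it. Alkaloids extracted from wetted tea read low, for instance, probably because they stay in the discarded water layer. Likewise, in infected leaves, clearing at 30,000 × g removes most of the pathogen effector recoverable with clathrin, probably on larger compartments.

For that to hurt you, those larger compartments would have to be part of your question. You want only free coated vesicles, and brain is their textbook source.

Use the standard preparation. Clear at about 20,000 × g, discard the pellet, and spin the supernatant at 100,000 × g for an hour. Clean up that pellet with the usual Ficoll-sucrose step and make your grids.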